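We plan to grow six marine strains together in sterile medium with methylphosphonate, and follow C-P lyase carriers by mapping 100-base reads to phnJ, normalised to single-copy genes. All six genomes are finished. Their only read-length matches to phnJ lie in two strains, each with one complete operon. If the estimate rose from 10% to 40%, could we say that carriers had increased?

One marker is defining a population, which goes wrong when unexamined members share it. A sorting rule for spinal cord glial progenitors, for instance, mostly captures neurons in embryonic rat dorsal forebrain. In natural seawater, phnJ can exceed a required partner about tenfold and reverse its trend, probably because other proteins match, so several subunits must agree there.

That error needs some other source of matching reads. You know every genome in the flask, and each possible match belongs to a complete operon.

So yes, given consistent replicates, carriers would have roughly quadrupled their share. Use the length-corrected phnJ count as planned, and report it as the fraction of cells carrying the pathway.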